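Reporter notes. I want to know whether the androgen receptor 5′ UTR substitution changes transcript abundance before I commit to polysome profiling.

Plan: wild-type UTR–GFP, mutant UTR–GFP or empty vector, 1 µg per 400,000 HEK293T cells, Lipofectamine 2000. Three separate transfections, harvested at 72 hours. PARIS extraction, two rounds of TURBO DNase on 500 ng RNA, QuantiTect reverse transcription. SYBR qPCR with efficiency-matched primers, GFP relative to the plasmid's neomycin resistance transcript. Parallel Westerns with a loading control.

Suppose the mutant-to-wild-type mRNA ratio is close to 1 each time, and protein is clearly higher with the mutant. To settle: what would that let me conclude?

My first worry is plasmid carryover, because GFP and neo share a backbone, so surviving DNA would pull the ratio towards 1. One microgram is roughly 10^11 plasmids, or several hundred thousand per cell. If cells hold roughly 10^4 to 10^5 after uptake and replication, against 10^3 to 10^4 reporter transcripts, DNA could initially dominate. But extraction removes most of it, and 500 ng of nucleic acid is well within TURBO DNase capacity. Two rounds plus QuantiTect's own DNA removal should plausibly give another thousandfold or more, leaving a few percent of the signal at worst. That couldn't hide a substantial difference, and a no-RT well would confirm it.

Could something saturate by 72 hours? Limiting translation capacity or a saturated blot would usually compress a protein difference. GFP lasts roughly a day or more, so it integrates earlier expression, but both constructs share that lag.

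I also notice that neo corrects the RNA for delivery, while a loading control doesn't correct the protein. Parallel transfections might differ by roughly tens of percent, which is unlikely to explain a clear, repeated increase. Similar neo Ct values at equal RNA input would exclude a consistently better plasmid prep.

I would conclude that the substitution doesn't appreciably change steady-state reporter mRNA, and yields more protein per transcript. Provided the GFP product is the same size, increased translation is the likeliest explanation. That justifies polysome profiling, although it doesn't yet establish the effect for endogenous androgen receptor.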